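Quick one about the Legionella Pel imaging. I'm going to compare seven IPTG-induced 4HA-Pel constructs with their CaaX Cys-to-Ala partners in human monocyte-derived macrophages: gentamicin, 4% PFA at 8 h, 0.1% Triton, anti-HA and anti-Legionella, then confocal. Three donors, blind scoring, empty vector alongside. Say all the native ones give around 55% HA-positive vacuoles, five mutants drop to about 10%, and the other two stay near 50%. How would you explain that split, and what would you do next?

Your readout is HA concentrated near a bacterium, so a mutant could lose signal by dispersing or by being scarcer. Poor expression would probably need to be severalfold to take 55% down to 10%. That's unlikely across five proteins with matched induction and a single change near the C-terminus. Dot/Icm export signals also lie near that end, but they generally tolerate single substitutions, so five delivery failures seem unlikely too.

You might also be seeing HA still inside bacteria, which empty vector won't reveal. However, PFA and mild Triton give antibodies poor access to bacterial cytoplasm, and if that were the main signal, native and mutant pairs should look alike. Your five drops argue against it, although it remains possible for the two unchanged pairs. Triton does open the vacuole, so the images show association without establishing which membrane face is involved.

The likeliest explanation is that five Pels need their CaaX cysteine, probably through host prenylation, to stay at the vacuole. The other two probably have another means of attachment, such as a hydrophobic segment, lipid-binding domain or protein partner. They could still be prenylated without depending on it.

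Next, I'd treat the macrophages with farnesyltransferase and geranylgeranyltransferase I inhibitors, separately and together. The five native proteins should lose vacuolar staining while the other two persist. Alongside, check the pairs by anti-HA blot and a translocation reporter, and include a dotA control. Then confirm modification by prenyl-analogue labelling and map the two exceptions' targeting regions by deletion.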